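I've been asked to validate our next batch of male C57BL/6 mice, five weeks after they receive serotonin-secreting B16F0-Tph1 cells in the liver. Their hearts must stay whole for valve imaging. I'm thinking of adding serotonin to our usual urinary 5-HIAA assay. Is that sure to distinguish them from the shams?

No, it isn't. Urinary serotonin can sit near the detection limit, and labs get differing results. Without it, though, I could throw away a working model, since 5-HIAA can look normal in these mice while the right heart valves enlarge.

I'll measure both markers and creatinine in 24-hour urine, confirm quantification with spiked samples, and compare log(serotonin/creatinine) against concurrent shams. With about seven mice per group, I'll check which marker works in our hands. If only serotonin separates them, I'll make it my main readout and report both.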